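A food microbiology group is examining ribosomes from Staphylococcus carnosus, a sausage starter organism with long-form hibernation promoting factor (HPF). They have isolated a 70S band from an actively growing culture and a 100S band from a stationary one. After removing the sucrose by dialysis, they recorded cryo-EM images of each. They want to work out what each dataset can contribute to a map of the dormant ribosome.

These images arise in stages: the gradient sorts particles, the collected material sits through handling and dialysis, and freezing captures whatever is present by then. Purity at the first stage guarantees purity at the last only if nothing separates or joins in between.

Long HPF is a stable dimer with two ribosome-binding domains. A vacant ribosome sediments at 70S, and so does one carrying an HPF dimer. The 70S band can thus contain both ingredients of a 100S particle.

Suppose there are L loaded ribosomes and V vacant ones. Each new pair uses one of each, so the smaller of L and V limits the yield. Modest HPF levels could produce many dimers, while an excess would leave few vacant partners. This model is inferred from one species and protocol, and the moment of pairing is unknown. It does not cover E. coli and relatives, which use ribosome modulation factor with short HPF.

The procedure follows from it.

1. Since even the growing culture's 70S band may yield abundant dimers, inspect both dialyzed samples as possible sources.
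2. Since pairing requires HPF dimerization, obtain any dimer-free control by deleting HPF or its C-terminal domain.
3. Since D dimers hold 2D ribosomes, count them and the M monomers by hand in a subset, then calculate 2D/(2D+M). This measures the grid and may misrepresent the cell.
4. Since dimers have little central density, validate automated picks against those counts and positions. Go manual if picks are miscentered and classification retains monomers.
5. Since neighbors can touch by chance, demand a reproducible 30S–30S contact while permitting several conformations.
6. Since the sources might differ, classify them together under separate labels and pool only if they mix.
7. Since partners swivel, softly mask one ribosome or subunit for refinement.

To check the explanation, assay the dialyzed 70S sample for HPF and sediment it again. Material at 100S would demonstrate dimers in solution.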